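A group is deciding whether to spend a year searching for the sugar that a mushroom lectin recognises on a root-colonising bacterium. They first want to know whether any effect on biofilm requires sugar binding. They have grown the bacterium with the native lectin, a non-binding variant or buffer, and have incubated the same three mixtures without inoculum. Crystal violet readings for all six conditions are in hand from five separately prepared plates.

Comparing two proteins requires a sound estimate for each, so begin with the sources of dye in a well.

Plastic and medium give the sterile buffer reading, Sb. A sterile protein well reads Sp, and its excess, I = Sp − Sb, is that protein's interference. A buffer culture reads Cb. Adding protein changes the biofilm signal by T and also contributes a share f of the interference, giving

Cp = Cb + T + fI.

Nothing guarantees that f equals one. Protein can stain more in sterile medium than in a culture, perhaps because bacteria digest it or compete for the plastic. Those explanations are untested, and the behaviour must be checked for each protein.

Subtracting matched sterile wells gives

(Cp − Sp) − (Cb − Sb) = T − (1 − f)I.

Suppose neither protein affects biofilm, but the native lectin stains sterile wells more. With f small, it will appear to be the stronger inhibitor, and the group will infer a role for sugar binding from background alone. The analysis should therefore run as follows.

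1. Average replicate wells on each plate and plot the six raw groups. Make sure Cb stands clearly above Sb, so that inhibition could be seen.
2. Subtract Sb from every culture. For each protein, test D = Cp − Cb across plates.
3. Report each I separately. If Sp clearly exceeds Cp, the background cannot be additive, and clipping negatives to zero would only hide that. A lower Sp leaves additivity unproven.
4. Since T = D − fI, bound each effect between D − I and D, assuming f lies between zero and one.
5. Calculate Δ = D(native) − D(variant). The proteins may have different values of f, so the true contrast lies between Δ − I(native) and Δ + I(variant), before allowing for sampling error.

A clearly negative D for the native lectin, with a contrast range below zero, supports inhibition that depends on binding. If both D values are near zero, neither protein detectably changed staining. For ambiguous outcomes, image or count attached cells before committing to the search.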